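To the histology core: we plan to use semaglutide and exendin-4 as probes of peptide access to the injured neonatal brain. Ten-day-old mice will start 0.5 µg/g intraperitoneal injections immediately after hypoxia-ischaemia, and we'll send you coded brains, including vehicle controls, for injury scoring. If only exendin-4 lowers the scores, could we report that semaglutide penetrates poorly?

Scorer bias is the usual objection, and your coding deals with it. Our concern is that you'd be ranking different compounds under one condition, which penalises whichever is further from its own optimum. Microbiologists get caught this way when they grow every strain on one food, and write off a strong producer of iron-binding compounds that merely needed another.

For you, that condition is the dose, and it works against semaglutide. Unlike exendin-4, it can cause early, persistent hypoglycaemia and deaths in injured pups at 0.5 µg/g, probably offsetting its benefit. You could report exclusion from the brain for a drug that was acting there.

So no, not from scores alone. Please record deaths, and blood glucose in injured pups at baseline, 30 minutes, 2 hours and 24 hours. Then send us vehicle, 0.5 and 0.25 µg/g semaglutide groups, each with and without oral glucose starting at 2 mg/g. Protection at the lower dose would argue against poor access, and protection restored by glucose at the original dose, relative to supplemented vehicle, would support masking by hypoglycaemia.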